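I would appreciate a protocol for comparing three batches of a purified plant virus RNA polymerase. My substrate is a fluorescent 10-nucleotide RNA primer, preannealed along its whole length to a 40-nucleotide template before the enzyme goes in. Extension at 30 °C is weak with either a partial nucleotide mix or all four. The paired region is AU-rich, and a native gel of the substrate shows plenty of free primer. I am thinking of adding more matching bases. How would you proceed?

Go ahead and lengthen the primer.

Extra matches can backfire when a polymerase grips the template's 3′ end and the primer must pair with just a few bases inside the active site. There, a primer reaching beyond the base in the incoming nucleotide site can seat poorly and probably loses out to the matching NTP. Your primer is annealed over its whole length beforehand, so the enzyme binds a ready-made duplex. Ordinary stability rules apply, and the free primer points to incomplete annealing.

1. Extend the primer to about 18 to 20 matching bases, leaving enough template to copy. Aim for a predicted melting temperature at least 15 °C above the reaction temperature at your salt and strand concentrations. Check both strands for hairpins and self-pairing.

2. Mix the primer with a 1.2-fold to 1.5-fold excess of template in RNase-free buffer containing 50 mM salt and no magnesium. Heat to 90 °C for two minutes and cool slowly.

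3. Repeat the native gel beside primer alone. Nearly all the label should shift into the duplex band. If it does not, check the strand concentrations and RNA integrity.

4. Preincubate equal concentrations of each enzyme batch with the same duplex stock in reaction buffer containing magnesium. Include a tube without enzyme.

5. Start the reactions with all four NTPs. Remove samples at several times and quench them in formamide with EDTA.

6. Heat the samples and resolve them on a denaturing gel beside size markers. If reannealing smears the bands, add excess unlabelled RNA identical to the product before heating.

7. Divide the extended signal by the total signal in each lane, and plot that fraction against time. Compare the batches by their early, linear slopes, repeating the reactions independently to see whether any differences exceed the run-to-run scatter.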